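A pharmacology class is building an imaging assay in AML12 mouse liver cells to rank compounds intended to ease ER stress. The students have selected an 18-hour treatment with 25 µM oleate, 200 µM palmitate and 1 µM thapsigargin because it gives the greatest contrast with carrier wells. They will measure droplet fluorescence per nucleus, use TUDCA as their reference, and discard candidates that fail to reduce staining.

Question 1. Why might this plan discard a useful compound?

Answer. Selecting for contrast can produce a load at which chaperone rescue is invisible. Even TUDCA can appear inactive at 200 µM palmitate while working at 50 µM or below. Fatty acids may generate more than half of the high-load fluorescence by themselves, and carrier wells cannot reveal this. Overloading of the chaperone is a possible further cause, but remains unproven.

Question 2. What should the students run and calculate before ranking anything?

Answer. They should pilot palmitate at 0, 50, 100 and 200 µM, concentrating on the first two. The 25 µM oleate stays, because thapsigargin needs supplied fat to give much signal. Every level receives four arms: fatty acids alone (F), added thapsigargin (S), 500 µM TUDCA followed by thapsigargin (R), and TUDCA with fatty acids. Carrier and two single-drug controls bring the total to 19 groups, requiring 57 wells for triplicates.

Within each level, (S − F)/S gives the part attributable to thapsigargin. The expression (S − R)/(S − F) gives the fraction of that part prevented, and becomes noisy as S approaches F. The class should adopt the lightest load with an unmistakable difference between S and F, then reproduce rescue there on separate days. The suggested doses have only narrow support in human cells, so the mouse pilot decides.

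Question 3. Which checks make the outcome interpretable?

Answer. Nuclear counts must be steady, and the fourth arm should be examined for lipid lowering without thapsigargin. CHOP and spliced XBP1 should be measured about 4 hours in, since overnight sampling may miss them. If TUDCA leaves them elevated, unchanged staining cannot exclude ER stress. A 24-hour pretreatment with 20 µM obeticholic acid is a candidate positive control, but it acts through FXR and can succeed where chaperones are masked. Finally, TUDCA has other activities, so rescue supports an ER stress contribution at that load without proving it.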